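**Choosing sphingosine-1-phosphate (S1P) receptor antagonists for zebrafish embryos**

In zebrafish embryos bathed in 50–100 µM drug, S1P receptor antagonists can depart from their mammalian selectivity labels, so choosing by label risks blaming or dismissing the wrong receptor.

Among the overexpression phenotypes of S1pr1, S1pr2, S1pr3a and S1pr5a, 100 µM TY52156, nominally an S1pr3 antagonist, rescues only that of S1pr1. At 50 µM, VPC23019, nominally an S1pr1 and S1pr3 antagonist, appears to rescue all four. On thinner evidence, 50 µM JTE013 can fail against its nominal target, S1pr2. TY52156 also behaves like an S1pr1 blocker in embryonic brain capillaries, although neither its selectivity there nor its effect on the second S1pr3 paralogue, S1pr3b, is established.

The cause of these departures is unknown. Fish receptors may differ from mammalian ones, or the pattern may reflect high doses, drug delivery and an indirect assay. These profiles therefore shouldn't be assumed at other doses or with other readouts.

In general, selectivity depends on concentration, receptor sequence and exposure. Whenever you move an antagonist to a new species, titrate it and back any subtype claim with genetics, which takes days to weeks.

To check a subtype claim, run vehicle and three or four doses spanning 1–100 µM in control and verified knockout embryos. If the drug mimics the knockout and adds nothing, use the lowest effective dose. Extra effects suggest other targets or incomplete editing. If only the knockout works, try fresh stock or injection, then another compound.

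If the drug has extra effects, or neither drug nor knockout does anything, overexpression rescue is a workable way to profile it. This requires cloning each receptor and does not prove binding.

1. Inject 2 nL of one receptor's mRNA at the one-cell stage, using 75 or 150 ng/µL for s1pr1, 10 ng/µL for s1pr2, or 150 ng/µL for s1pr3a or s1pr5a.
2. Bathe dechorionated embryos in drug or vehicle in E3 medium from 5.5 to 24 hours post fertilization.
3. Score which phenotypes the drug rescues, including those of receptors it supposedly spares.

The label remains the right starting point in the mammalian systems and concentration ranges where it was measured. The overexpression panel is unnecessary when a mutant already establishes the receptor, or when you only want to reduce S1P signaling without naming a subtype.

For broad blockade in zebrafish embryos, start with 50 µM VPC23019. For S1pr1, start with 100 µM TY52156, titrate downward, and name the subtype only if the genetics agrees.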